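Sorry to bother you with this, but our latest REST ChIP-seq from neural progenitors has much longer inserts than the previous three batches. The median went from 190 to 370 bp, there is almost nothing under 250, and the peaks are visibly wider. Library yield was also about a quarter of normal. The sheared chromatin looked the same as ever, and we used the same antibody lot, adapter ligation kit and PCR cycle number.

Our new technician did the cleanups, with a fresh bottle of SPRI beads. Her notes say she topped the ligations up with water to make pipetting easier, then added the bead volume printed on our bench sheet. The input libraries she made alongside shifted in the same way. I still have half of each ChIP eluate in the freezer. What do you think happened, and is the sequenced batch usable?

The extra water almost certainly lowered the bead-to-sample ratio. SPRI size selection depends on the final PEG and salt concentration, so the usual bead volume in a larger sample leaves short fragments in the discarded supernatant. For example, 80 µl of beads is 0.8× for 100 µl but only 0.53× for 150 µl. That explains the longer inserts, low yield, wider peaks and matching shift in the inputs.

The new beads are a less likely cause, if they were poorly mixed or a different formulation. Work out her actual ratio, then clean up a 100 bp ladder or spare sheared input three ways: with the new beads at the correct ratio, with the new beads at her ratio, and with trusted beads at the correct ratio. If only her ratio loses the short fragments, dilution is confirmed. If the new beads also lose them at the correct ratio, replace or recalibrate the bottle.

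The sequenced batch is probably fine for identifying strong REST sites. Call peaks against its own inputs, and check duplicate rate, fraction of reads in peaks, RE1 motif enrichment and recovery of your earlier peaks. Expect less precise summits and some loss of weak sites. I wouldn't use it for quantitative comparison with the other batches, because the lost fragments mean lower complexity and a different sampling of the chromatin, which deeper sequencing won't repair.

Since the loss came after the IP, your frozen eluates should be fine, and I'd remake the libraries from them. Do the bead test first, then take one input through the whole prep before committing the ChIPs. Remake the inputs too, and keep the usual cycle number. If a remake fails, you can use the existing data with batch as a covariate, provided batch isn't confounded with your biological comparison.

Rewrite the bench sheet to give the ratio and sample volume alongside the bead volume, and keep bead supernatants until the libraries pass QC.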